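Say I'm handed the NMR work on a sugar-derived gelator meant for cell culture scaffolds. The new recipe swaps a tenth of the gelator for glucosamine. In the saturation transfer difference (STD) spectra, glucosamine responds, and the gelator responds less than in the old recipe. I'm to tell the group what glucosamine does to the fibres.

My first thought is competition, but that assumes something like a shared protein pocket. Some amino acid gels lose gelator STD regardless of what stiffness does, even while incorporating the additive. I should check for that here.

Above all, I need a glucosamine-free gel at 90% of the old concentration. Against it I'll compare initial STD slopes and dissolved gelator, using a coaxial standard. Unless more gelator dissolves, net displacement is unlikely. Before reporting, I'll look for rigid glucosamine by carbon-13 cross-polarisation magic angle spinning on wet gel, and put both gels on the rheometer.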